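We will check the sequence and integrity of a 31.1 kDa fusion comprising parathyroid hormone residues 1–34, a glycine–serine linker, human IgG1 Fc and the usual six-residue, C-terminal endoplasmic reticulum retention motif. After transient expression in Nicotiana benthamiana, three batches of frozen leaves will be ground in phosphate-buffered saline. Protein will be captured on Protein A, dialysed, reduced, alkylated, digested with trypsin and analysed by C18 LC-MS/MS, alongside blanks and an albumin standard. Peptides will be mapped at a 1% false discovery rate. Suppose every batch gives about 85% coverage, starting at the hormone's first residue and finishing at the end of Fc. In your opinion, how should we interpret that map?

The first thing I would ask is whether this method could see the retention motif at all. IgG1 Fc normally ends in SLSLSPGK, so trypsin cuts immediately before SEKDEL, releasing it whole or as SEK and DEL. These tiny, polar peptides are barely retained on C18 and fall below the seven-residue minimum used in many searches. Unless a missed cleavage joins the motif to the last Fc peptide, complete protein will give a map ending exactly where yours does, in every batch. Your albumin standard would not reveal this.

The opposite risk is overlooking real clipping. PTH(1–34) and the linker are exposed to leaf proteases, and Protein A also captures Fc that has lost them. Even a minority of complete chains could supply the N-terminal peptide, so coverage says little about the intact fraction.

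I would read the map as confirming the covered sequence and the correct N-terminus in at least some molecules. It is not evidence of C-terminal truncation, and the motif is probably present but unseen. To settle integrity, measure the intact mass of reduced protein, allowing for or removing glycans. Losing SEKDEL would subtract about 702 Da, and losing the hormone roughly 4 kDa. An anti-KDEL blot offers a quick check of the tail.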